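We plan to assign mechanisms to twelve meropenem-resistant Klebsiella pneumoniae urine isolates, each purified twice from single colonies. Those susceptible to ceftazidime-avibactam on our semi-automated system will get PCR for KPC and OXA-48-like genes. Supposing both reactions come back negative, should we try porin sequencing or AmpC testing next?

**Best answer:** Mixed cultures would be the usual worry, but two rounds of purification make them unlikely.

Look instead at how you shortened your list: you dropped an enzyme because its effect wouldn't show in a growth test. An enzyme that draws a cofactor from the medium can go unnoticed when the medium supplies too little.

Metallo-β-lactamases (MBLs) escape avibactam, but they need zinc, and standard media apparently hold too little for some producers to show resistance. You could find a porin defect and close the case on an NDM producer.

Ceftazidime-avibactam susceptibility doesn't exclude an MBL, even if broth microdilution agrees. So next run PCR or a lateral flow assay covering NDM, VIM and IMP, preferably on all twelve. If you find an MBL, flag the susceptible result as unreliable and tell the treating team. A susceptible carrier may also have a broken gene, so check activity with the EDTA-modified carbapenem inactivation method before blaming zinc.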